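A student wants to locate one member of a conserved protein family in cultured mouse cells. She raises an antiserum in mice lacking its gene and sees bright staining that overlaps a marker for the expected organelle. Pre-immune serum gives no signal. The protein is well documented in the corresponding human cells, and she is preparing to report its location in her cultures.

**1. Do the immunization and controls establish what she stained?**

No. The mice expressed the remaining family members, yet could still have made antibodies against them, because self-tolerance can fail. How often it fails is uncertain, so each serum needs testing. Pre-immune serum predates those antibodies, and an organelle marker cannot separate relatives that share a compartment.

**2. Which measurement should come first, and why?**

She should measure every family member in her own mouse cultures, since human expression may differ. She can blot 25 µg of lysate beside a target-rich tissue and 2–8 ng of each purified protein, adjusting the standards to bracket her signals. If the target is scarce and a paralog is plentiful, even slight cross-reactivity could explain all the staining.

**3. What would justify naming the protein in her report?**

The signal must vanish in matched target-null cells stained alongside wild type. If it persists there but disappears in paralog-null cells, it comes from the paralog. Until she knows, she can claim only that the serum labels the organelle.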